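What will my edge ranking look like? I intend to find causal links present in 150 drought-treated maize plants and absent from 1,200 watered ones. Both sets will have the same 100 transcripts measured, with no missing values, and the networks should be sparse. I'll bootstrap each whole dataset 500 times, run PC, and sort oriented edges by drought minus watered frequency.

Best answer: People will ask whether the graphs cover comparable variables, but your identical, complete panels settle that. What isn't comparable is the sensitivity of the two measurements being subtracted. A search given more observations generally reports more connections, so a difference in recovery rates reflects sample size as well as biology.

Your watered plants have an eightfold advantage, and their frequency carries the minus sign. Scores will lean against drought, and some real drought-only links may be passed over. The ranking may still be decent, but you could do better at no cost in drought power.

Keep bootstrapping the 150, and compare them with repeated draws of 150 watered plants, taken without replacement. Area under the ROC curve usually stays level and sometimes rises. If precision is your priority, simulate both schemes, as matching is less dependable there. For watered-only links, return to full-size bootstraps of both sets, because shrinking the watered set then usually loses more signal than bias.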